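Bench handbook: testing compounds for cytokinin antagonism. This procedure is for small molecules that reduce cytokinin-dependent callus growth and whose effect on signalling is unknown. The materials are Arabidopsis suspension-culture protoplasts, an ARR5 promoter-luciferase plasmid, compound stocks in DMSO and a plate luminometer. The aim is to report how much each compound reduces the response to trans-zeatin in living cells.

1. Transfect about 200,000 protoplasts with 3 µg reporter and 1 µg plasmid encoding the B-type regulator ARR2. Endogenous B-type regulators appear limiting, so reporter alone leaves little response to inhibit. Prepare four to six replicates per condition.
2. Start reading about six hours later, on the same day. The customary overnight rest raises basal light and hides most induction, probably because luciferase accumulates. Luciferin equilibration will not reliably rescue it.
3. At that point, add compound or matched DMSO and 200 µM D-luciferin, and split each sample into two wells. Read every five minutes at 25 °C to establish the baseline.
4. At hour seven, give one well 1 µM trans-zeatin and the other mock. Record for ten hours.
5. Subtract the mock area under the curve from the zeatin area to obtain S, because total light understates effects. Report inhibition as 1 − S(compound)/S(DMSO).
6. Check compounds against constitutively expressed luciferase, since toxicity or enzyme inhibition also dims wells. This design was developed for protein inhibitors, so titrate ARR2 and check that partial inhibition is detectable.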